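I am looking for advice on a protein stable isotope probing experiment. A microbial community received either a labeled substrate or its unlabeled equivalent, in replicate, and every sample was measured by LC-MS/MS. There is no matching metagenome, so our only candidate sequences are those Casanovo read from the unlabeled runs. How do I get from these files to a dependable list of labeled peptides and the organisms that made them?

A sequence predicted from a spectrum tends to fit that spectrum even when it is wrong. A variant with a few incorrect residues and the right total mass can therefore beat the real peptide in a search and pass decoy control. Its label goes to the wrong organism or to none, and no later filter reinstates the displaced match.

1. Pool the predictions and remove everything scoring 0.99 or below before you search. This matters most, because the true peptides freed from competition can outnumber those removed.
2. Search the remainder as intact peptides at a 1% false discovery rate, and quantify labeling with MetaProSIP.
3. Rebuild the database and search afresh at several cutoffs, since trimming old results cannot reveal gains. Adopt the cutoff yielding the most labeled peptides that appear in at least two samples and match reference proteins from plausible organisms.
4. Assign taxa by lowest common ancestor, equating leucine with isoleucine and requiring three replicated peptides each.

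Support for 0.99 comes from defined or enriched communities, so rely on step 3 if yours is more diverse.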